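Can a number rise while the thing it stands for falls? I read that it can with Gag, the structural protein used to track HIV particle release. A drug that blocks assembly can raise Gag in culture fluid, probably because the assay also counts loose protein.

Rehydration scores have a similar weakness. Drink minus urine treats stool water as retained, so a concentrated milk drink can score better while sending more water out through the bowel. Each total includes something that its name leaves out.

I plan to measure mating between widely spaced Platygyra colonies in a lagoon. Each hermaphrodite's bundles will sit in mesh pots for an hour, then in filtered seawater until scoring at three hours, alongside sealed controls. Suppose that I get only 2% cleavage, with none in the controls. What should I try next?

I'd be tempted to wait for a larger count, but that too could grow from the wrong source. Selfed embryos would be my loose Gag or stool water, and I'd report mating that never happened.

Even the original 2% could all be selfed, despite empty controls. Selfing can also climb from almost nothing to over a tenth between three and six hours, though evidence for that is thin.

So I'll rescore pots and controls at six hours, treating fresh two-cell embryos as suspect. To establish the sperm source, I need genotypes. I'll isolate embryos by four cells, rear them for 36 hours, and compare several hundred SNPs with the adults', allowing the mother as sire.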